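An enzyme screen is supposed to find usable enzymes. Yet supplying every fungal glutathione transferase with its customary partner, glutathione, speeds some and silences others, probably by crowding out the test substrate.

Antibody tests can overlook things too. Incubation on ice lets one antibody block the human protein BAK, while its slower binding to mouse BAK needs warmth. In both cases, uniform conditions suit the contestants unequally.

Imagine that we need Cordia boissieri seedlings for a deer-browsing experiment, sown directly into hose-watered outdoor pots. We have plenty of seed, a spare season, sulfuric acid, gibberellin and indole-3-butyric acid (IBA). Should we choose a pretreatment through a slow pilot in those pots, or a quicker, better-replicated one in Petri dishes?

Either pilot imposes one environment, and so selects whatever thrives there. Replication cannot remove that preference. Like the glutathione or the ice, dishes conceal a good candidate: they favor gibberellin alone, which barely helps outdoors, over the three-step treatment, which yields seedlings from about half the seed. The evidence is from one site and leaching is only a proposed cause, but trusting dishes could leave the experiment short of plants.

Take the pots, and discard no component until the combination has been tried there. Use 95% acid for two hours, neutralize, wash and dry, then give 100 mg/L gibberellin for a day, dry again and apply 3% IBA powder. Sow it beside untreated seed, each single treatment and acid plus gibberellin, about 70 seeds apiece, and follow emergence for at least two months.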